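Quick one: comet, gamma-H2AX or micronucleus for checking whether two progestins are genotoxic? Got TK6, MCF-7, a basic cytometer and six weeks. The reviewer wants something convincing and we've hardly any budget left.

Go with the micronucleus assay in TK6, scored on slides. It detects both chromosome breakage and loss, costs little, and has an OECD guideline (TG 487), which makes even a negative persuasive. Comet and gamma-H2AX measure damage that may be repaired, and both can be inflated by apoptosis.

Use week one for range finding. Choose four or five concentrations up to 50 to 60% cytotoxicity by relative population doubling, or the lowest precipitating concentration, which progestins may reach first. Keep DMSO constant at 0.5% or less. Run duplicate cultures for 3 to 4 hours with and without S9, followed by recovery, and continuously without S9. Harvest all three after 1.5 to 2 cell cycles, usually 24 to 30 hours from the start. You can skip cytochalasin B if your counts show that the cells divided.

Stain with acridine orange, or Giemsa if you have no fluorescence microscope, and score at least 2,000 cells per concentration on coded slides. Use mitomycin C, colchicine and, with S9, cyclophosphamide as positive controls. Two independent runs fit into weeks two to four, leaving a fortnight to finish scoring and run trend and pairwise tests. To save time, make slides from everything but score only three concentrations plus controls initially.

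Spend what money you have on S9, because a negative without metabolic activation is easy to challenge. A neighbouring Ames lab may spare a vial. Use the cytometer for a cheap propidium iodide cell cycle profile, since arrest can hide micronuclei. If the first run shows arrest but is negative, add a 48 hour exposure without S9 to the second, with about 23 hours of recovery and matched controls. Oestradiol can need that long in TK6, possibly because cells must divide with the compound present, though for progestins this is only a precaution.

I'd add MCF-7 only if the reviewer's concern is receptor mediated damage. If you get a positive and can borrow an antibody, gamma-H2AX at 4 and 24 hours is the better follow-up, since an increase without apoptosis points towards breakage rather than chromosome loss. Comet is worth adding only if it already runs routinely in your lab.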